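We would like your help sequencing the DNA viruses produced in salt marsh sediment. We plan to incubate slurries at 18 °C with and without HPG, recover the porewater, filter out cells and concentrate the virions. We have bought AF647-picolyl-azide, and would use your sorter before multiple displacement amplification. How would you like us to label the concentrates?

Our choice is governed by how little fluorescence one particle can supply. A sorter cannot add up weak signals from many objects, so each must clear the noise alone, and those that fail are discarded with the unlabeled ones.

Your marsh virions will be close to that limit. With the half-hour click commonly used on sediment bacteria, we suspect that the library would miss dimmer particles and understate the variety of viruses being produced.

We suggest borrowing the default for seawater virions, a prolonged reaction with oxygen excluded and the dye greatly diluted. There it can give stronger labeling with less background, while leaving DNA that amplifies and assembles. Porewater may behave differently, so the first run should include a comparison.

Wash the concentrates three times with 0.02 µm-filtered PBS on 100 kDa filters, and bubble all buffers and reagents with argon. Set up fresh reactions of about 250 µL with 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and 0.1 µM azide. Cap them with little headspace and leave them for six hours, dark and at room temperature. Give a second portion of each concentrate, including the no-HPG one, 30 minutes. Wash, add SYBR Gold and bring everything at 4 °C for sorting within 12 hours. We will compare each sample with its control at unchanged settings, and recommend the shorter time only if it separates the labeled virions adequately.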